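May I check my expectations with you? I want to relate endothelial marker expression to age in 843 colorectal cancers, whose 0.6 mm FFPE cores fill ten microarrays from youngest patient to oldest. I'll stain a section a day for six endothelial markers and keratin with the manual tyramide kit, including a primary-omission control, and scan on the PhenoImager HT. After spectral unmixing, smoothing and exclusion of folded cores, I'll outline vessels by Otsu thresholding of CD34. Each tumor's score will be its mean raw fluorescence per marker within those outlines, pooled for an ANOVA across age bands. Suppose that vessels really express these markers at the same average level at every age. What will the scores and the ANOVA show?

Tyramide deposition is enzymatic, so brightness depends on timing, temperature and reagent preparation, all of which shift between manual runs. Would that average out? It would if ages were mixed across slides, but each day's section holds one age slice. With about 84 tumors sharing each offset, the standard error is roughly a ninth of the tumor-to-tumor spread, so even modest shifts stand out. Otsu only adjusts the outlines, and primary omission only measures background. Your scores will therefore probably step between arrays, and the ANOVA will likely report a false age effect. I'd re-array with ages randomized, or at least stain everything together with shared reference tissue on each slide for normalization.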